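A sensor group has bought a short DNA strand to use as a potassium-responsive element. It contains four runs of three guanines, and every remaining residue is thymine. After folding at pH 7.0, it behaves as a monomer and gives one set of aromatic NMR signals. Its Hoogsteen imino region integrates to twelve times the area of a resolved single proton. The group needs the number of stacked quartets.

Hoogsteen imino signals arise because each quartet protects four guanine protons from rapid exchange with water. With area a per proton, N quartets give total area A = 4Na, so N = A/(4a).

This undercounts when paired loop cytosines stack on a quartet and erase its signals through protonation exchange, a possibility that calls for a pH series. Here, however, the strand contains only guanine and thymine, so no such pair can form. The neutral spectrum can be read directly: N = 12/4 = 3 quartets, accounting for all twelve guanines.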